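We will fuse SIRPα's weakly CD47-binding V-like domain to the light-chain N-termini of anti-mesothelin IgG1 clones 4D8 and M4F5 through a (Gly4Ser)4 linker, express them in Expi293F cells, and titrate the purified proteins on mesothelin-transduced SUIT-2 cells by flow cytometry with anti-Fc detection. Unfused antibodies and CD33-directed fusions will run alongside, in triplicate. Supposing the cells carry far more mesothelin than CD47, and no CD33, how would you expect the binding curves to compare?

Anti-Fc staining reports how much antibody remains on each cell after washing. The plateau mainly reflects the number of accessible binding sites, while the midpoint reflects apparent affinity, including avidity. The native SIRPα domain binds CD47 weakly, roughly in the micromolar range, and dissociates quickly, so it holds poorly unless something else anchors the molecule. On these cells, the abundant mesothelin provides that anchor.

Could a domain on the light-chain N-terminus obstruct the nearby antigen-binding site? It would have to do so substantially to reorder the curves, and a flexible 20-residue linker generally gives enough room. A modest shift is more plausible, and the unfused antibodies will reveal its size.

I would therefore expect each fusion to give a saturating curve close to that of its parent antibody, with a similar plateau and a similar midpoint, probably in the nanomolar range. Simultaneous CD47 engagement may add a little avidity, but there is too little CD47 to contribute much to total staining. Any difference between 4D8 and M4F5 should largely carry over to their fusions, although the information given does not say which binds better.

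The CD33-directed fusions can attach only through SIRPα, so they should stay near background, perhaps rising slightly at the highest concentrations. Overall, both mesothelin fusions should track their parents and lie far above the CD33 controls, indicating that the antibody arms govern binding.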